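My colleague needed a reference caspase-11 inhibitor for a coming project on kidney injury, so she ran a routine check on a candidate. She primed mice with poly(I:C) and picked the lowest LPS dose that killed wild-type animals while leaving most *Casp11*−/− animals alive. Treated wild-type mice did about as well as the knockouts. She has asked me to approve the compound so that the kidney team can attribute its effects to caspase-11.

First reset the challenge to the lowest dose that reliably brings primed *Tlr4*−/− mice to humane endpoints. Priming does not by itself remove the need for TLR4, and at a dose that most *Casp11*−/− mice survive, a TLR4 blocker may give exactly her result. The kidney team could spend its project studying the wrong pathway.

She should titrate her LPS lot around 25 mg/kg in PBS in wild-type mice and both knockouts. That starting point has limited support, so her own animals must decide. Monitoring should run past 48 hours to catch late deaths without TLR4.

The *Casp11*−/− mice must keep some advantage, although she should expect to lose about three quarters of them. That is no reason to ease the challenge. If their advantage vanishes at every dose lethal to *Tlr4*−/− mice, she needs a different readout.

I would approve the compound once it beats vehicle in both wild-type and *Tlr4*−/− mice, in groups sized for partial rescue, and binding or enzyme assays support caspase-11 as its target.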